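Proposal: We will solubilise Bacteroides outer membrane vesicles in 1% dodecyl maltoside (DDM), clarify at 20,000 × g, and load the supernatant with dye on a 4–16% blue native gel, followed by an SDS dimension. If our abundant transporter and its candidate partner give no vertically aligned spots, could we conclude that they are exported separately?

Review: This argues from an absence, using a sample that still holds everything the extraction dissolved. Bulk material that survives a spin can blur a separation, and a blurred separation hides associations. Here that material may be vesicle lipid, though this is unconfirmed. Both proteins could spread into streaks, and you would call them independent even if they were bound.

Clarified vesicle extracts can smear badly enough to conceal abundant complexes, and washing can reveal them. Before adding dye, dilute about tenfold in cold native buffer with 0.5% DDM, then return to the original volume on a 100 kDa regenerated cellulose ultrafilter. The evidence comes from one species, so compare equal protein loads with and without washing, and check the filtrate for both proteins. Count a lack of alignment against association only when the spots are compact.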